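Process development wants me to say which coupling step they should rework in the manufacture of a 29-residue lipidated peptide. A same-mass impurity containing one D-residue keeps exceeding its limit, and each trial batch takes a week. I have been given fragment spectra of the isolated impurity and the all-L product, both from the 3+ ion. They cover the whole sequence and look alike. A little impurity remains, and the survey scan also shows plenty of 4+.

Before I name a coupling, I need a position, and these spectra cannot clear any residue. Low proton mobility sounds favourable for retaining chiral differences, but 3+ can supply every cleavage while missing a site visible from 4+. The remaining material should go into 4+.

I'll take twenty higher-energy collisional dissociation scans of each sample at 20% normalised energy, plus an independent product run to check that it shows no difference from the first. After matching b and y ions to 10 ppm with charges kept apart, I'll express each as a fraction of the matched total. Then I'll calculate impurity minus product for the y²⁺ ions and t-test the differences.

Should y(13) show the biggest significant increase, the cleavage follows residue 16, making 15 and 16 my leading suspects. I would give the chemists a window of about three couplings. Support for this rule is limited, so I'd match a synthetic epimer before they commit a batch. If nothing rises, I can't recommend a step, since inversions near the ends may be invisible.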